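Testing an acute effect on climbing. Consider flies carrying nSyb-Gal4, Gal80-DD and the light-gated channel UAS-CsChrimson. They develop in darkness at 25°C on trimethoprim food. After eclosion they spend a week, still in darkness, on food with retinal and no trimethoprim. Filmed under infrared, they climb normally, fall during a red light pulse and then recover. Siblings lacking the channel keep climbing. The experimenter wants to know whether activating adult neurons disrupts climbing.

Keep the rearing conditions and compare the light-induced change in climbing between genotypes, treating each vial as a replicate. Rearing at 18°C with trimethoprim becomes necessary when a transgene does harm merely by being expressed, as RNAi can, because Gal80-DD represses incompletely at 25°C and developmental injury then resembles adult decline. This channel needs light to drive neurons, and the animals grew up in the dark. Any channel made early therefore went unstimulated. The reversible loss of climbing can be read as an acute effect of adult neuronal activation.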